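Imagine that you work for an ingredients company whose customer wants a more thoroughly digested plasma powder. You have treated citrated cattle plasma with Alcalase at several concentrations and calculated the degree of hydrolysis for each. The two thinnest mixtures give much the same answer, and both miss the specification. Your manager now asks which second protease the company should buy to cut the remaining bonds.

Before you spend anything, ask whether Alcalase has really run out of bonds. Those thin mixtures can agree because both are suppressed. Plasma's small solutes can take away roughly a third of measured cleavage even at five grams per litre.

So dialyse it cold through a fourteen-kilodalton membrane, changing the distilled water until conductivity holds around one microsiemens per centimetre. Measure the protein again, dose accordingly, and rerun high and low concentrations alongside untreated plasma. We have limited evidence across plasma sources, but your comparison may show that one enzyme is enough.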